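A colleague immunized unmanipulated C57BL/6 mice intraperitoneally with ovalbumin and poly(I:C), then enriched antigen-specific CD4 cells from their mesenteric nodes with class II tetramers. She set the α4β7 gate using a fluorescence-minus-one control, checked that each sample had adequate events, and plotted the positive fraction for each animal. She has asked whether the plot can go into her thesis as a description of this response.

Start by confirming where the responding cells came from. Here they belong to the animals' own repertoire, so the analysis can stand. Early α4β7 frequencies are exaggerated when mice are loaded with tens or hundreds of thousands of naive OT-II cells and their nodes are read on day 3. She transferred nothing, which leaves no artificial precursor excess and no cell dose to titrate. She should keep the per-animal fractions, add a group mean with its confidence interval, state the sampling day and include the figure.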